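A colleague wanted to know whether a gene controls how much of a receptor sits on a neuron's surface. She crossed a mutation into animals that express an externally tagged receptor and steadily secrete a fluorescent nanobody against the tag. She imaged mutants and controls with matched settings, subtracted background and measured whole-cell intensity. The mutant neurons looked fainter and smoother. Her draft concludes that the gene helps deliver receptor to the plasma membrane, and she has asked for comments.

The labeling never ends in these animals, so receptor keeps carrying nanobody into the neuron. That internal store can outweigh the surface signal even though endosomes acidify and degrade their contents. A fainter, smoother cell is therefore just what an endocytosis defect could produce, with surface receptor unchanged or increased. Matched imaging cannot separate this from failed delivery.

The essential revision is to establish which pool lights up control neurons. She should compare summed punctate and diffuse fluorescence, then test the puncta for overlap with a late endosome marker and with AP-2, because surface clusters also look punctate. Next she should report total intensity and puncta per micron for each genotype. If the control signal is mostly internal and both measures fall, reduced uptake is the first suspect.

An AP-2 mutant would show how impaired uptake looks with her reporter. This is worth checking, since the evidence for dimming comes from one receptor in one neuron type. She should also verify nanobody secretion and use a cytoplasmic red tag to check expression and retention in the cell body.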